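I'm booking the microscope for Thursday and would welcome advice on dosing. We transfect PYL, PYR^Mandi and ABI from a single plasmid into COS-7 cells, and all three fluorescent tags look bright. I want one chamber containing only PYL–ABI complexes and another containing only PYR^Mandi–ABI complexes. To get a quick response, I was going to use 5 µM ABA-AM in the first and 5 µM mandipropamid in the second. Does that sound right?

Your second chamber should be fine, because mandipropamid does not measurably engage PYL. The first will probably contain both complexes. Although PYR^Mandi is called ABA-insensitive, that much ABA-AM activates it slightly, and PYL cannot outcompete the effect. Measure ABI binding to each receptor with each compound at 5 µM, then work down through lower ABA-AM concentrations. Try 200 nM for ten minutes, which should preserve PYL recruitment with off-target binding below a tenth. That is a lightly tested starting point, so verify both pairs before calling the chamber selective.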